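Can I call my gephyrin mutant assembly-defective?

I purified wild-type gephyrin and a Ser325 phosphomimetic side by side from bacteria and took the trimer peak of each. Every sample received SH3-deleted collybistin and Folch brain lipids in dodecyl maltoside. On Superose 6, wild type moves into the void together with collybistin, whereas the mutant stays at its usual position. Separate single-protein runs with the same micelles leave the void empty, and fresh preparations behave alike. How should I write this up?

Report the mutant as defective in forming the column-stable assembly under your conditions, and show the matched wild-type trace and gel beside it.

A missing complex would be uninformative if you had used trimers in lipid-free buffer, where even wild type fails with SH3-deleted collybistin. Your samples contained brain lipids, and wild type assembled, so that explanation does not apply and the straightforward reading stands.

Give each protein's share of band intensity in the void and include your single-protein controls. Avoid claiming that all binding is lost, since weak complexes can separate during a run.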